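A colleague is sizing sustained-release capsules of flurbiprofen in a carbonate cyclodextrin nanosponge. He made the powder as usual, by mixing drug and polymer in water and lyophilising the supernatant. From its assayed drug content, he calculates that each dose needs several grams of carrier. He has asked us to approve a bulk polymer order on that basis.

Hold the order and try loading from ethanol, which could cut the carrier requirement roughly tenfold. Water probably dissolves too little flurbiprofen to fill the network, and his work-up loses settled particles. Provided the polymer neither dissolves nor becomes tacky, he should stir 5 mg/mL carrier with 10 mg/mL drug in absolute ethanol for two days, then filter, dry and assay the solid. The gain is unconfirmed for this drug, so he needs water and 50% ethanol comparators. He can then recalculate carrier per dose as dose divided by the best drug-to-carrier mass ratio.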